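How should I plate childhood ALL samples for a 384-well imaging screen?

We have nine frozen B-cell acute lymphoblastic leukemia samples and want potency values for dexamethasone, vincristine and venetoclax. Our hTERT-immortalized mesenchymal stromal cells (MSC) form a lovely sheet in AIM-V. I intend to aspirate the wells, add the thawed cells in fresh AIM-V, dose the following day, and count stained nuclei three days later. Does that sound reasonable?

A stromal sheet that looks perfect alone can lift once primary leukemia cells arrive in fresh medium. Lymphoblastic samples can do this too. Gaps open within a day and may turn into lumps of both cell types that your software cannot resolve, leaving you with misleading potencies. Skip the aspiration and bring the cells in with MSC-conditioned AIM-V. Do it for all nine, because one well-behaved vial does not predict the next.

Call the thaw day 0.

1. Around day −6, put MSC into spare dishes with growth medium.
2. On day −3, at about 70% confluence, give them a PBS rinse and change to AIM-V.
3. On day −1, seed your plates with washed MSC in 30 µL of fresh AIM-V per well.
4. On day 0, take the medium off the spare dishes and spin it to remove stray MSC. Resuspend your thawed cells in the neat supernatant right away.
5. Gently dispense 15 µL onto the 30 µL already there, giving one third conditioned medium. Divide your target cell number by 15 µL to get the density, so 15,000 per well would need 1 million per mL.
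6. Add drugs in minimal volume 24 hours later, then image after another 72 hours.

Those volumes are an untested scale-up from 1536-well plates, so titrate both cell types until the sheet is continuous and the nuclei are separable.

Check the wells containing leukemia cells for holes and lumps before dosing and at imaging. Also watch for vehicle wells with few MSC or poor replicate agreement. Redo any screen that peels badly, as the occasional one still will.

Nobody knows why this helps, and the size of the benefit is uncertain. Try a few samples in both media with your own feeders. Viability may start slightly lower in conditioned medium, but if both sheets hold, day-four survival and potencies should be about as close as your usual repeats.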